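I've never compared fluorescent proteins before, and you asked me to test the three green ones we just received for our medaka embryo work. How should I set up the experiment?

Compare them side by side in the same clutch, with our current green as a reference. Put each in the same vector with the same tag, and make the capped mRNAs in parallel. Inject equal amounts, starting around 50 pg, into the cytoplasm at the one-cell stage, together with a fixed dose of red mRNA to correct for injection volume.

Aim for 10 to 15 embryos per protein from each of three clutches, plus uninjected siblings for background. Image early and at the stage we actually study, using identical, unsaturated settings and a detection window that covers all the emission peaks.

Record background-subtracted green-to-red ratio, bleaching during a typical recording, localisation and survival. Avoid medaka's autofluorescent pigment cells when measuring. We'll choose whichever gives the best signal at the end of a realistic session.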